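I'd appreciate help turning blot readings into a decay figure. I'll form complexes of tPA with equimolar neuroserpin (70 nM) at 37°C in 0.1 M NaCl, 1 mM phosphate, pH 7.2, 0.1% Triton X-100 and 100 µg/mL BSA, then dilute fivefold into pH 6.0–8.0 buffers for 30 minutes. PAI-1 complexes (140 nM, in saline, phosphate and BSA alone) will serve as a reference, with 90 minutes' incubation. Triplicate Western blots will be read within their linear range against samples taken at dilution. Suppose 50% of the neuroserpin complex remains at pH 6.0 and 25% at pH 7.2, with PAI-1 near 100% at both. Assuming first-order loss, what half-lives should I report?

Triton X-100 is present in the neuroserpin reactions but absent from the PAI-1 reference, so it is worth asking whether it could account for their different stabilities. It is a mild, nonionic detergent, routinely used to keep dilute proteins off tube walls, and it falls to 0.02% during the decay period. Any effect on how much complex initially forms drops out when you normalise to the sample taken at dilution, and every neuroserpin sample contains the same amount, whatever its pH. To explain the contrast with PAI-1, it would have to accelerate breakdown of an already formed covalent complex by tens of times, which is implausible at that concentration.

You can therefore use the ordinary calculation, in which the half-life equals the incubation time multiplied by ln(0.5)/ln(fraction remaining).

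Report 30 minutes at pH 6.0, where one half-life has elapsed, and 15 minutes at pH 7.2, where two have elapsed. The rate constants are 0.023 and 0.046 per minute, so the neuroserpin complex lasts twice as long at the lower pH. Calculate a value from each replicate to obtain the spread, and plot fraction remaining on a logarithmic axis against time, labelling the lines as assumed first-order decays.

For PAI-1, report no detectable loss over 90 minutes at either pH. If your triplicates establish that at least 90% remains, you can give its half-life as roughly 10 hours or longer.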